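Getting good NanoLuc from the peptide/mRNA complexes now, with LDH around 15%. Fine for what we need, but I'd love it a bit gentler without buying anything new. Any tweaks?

I'd shorten the exposure first. Try half your current time, then replace with warm complete medium, since uptake often happens early while damage keeps accumulating.

On the same plate, try 25% and 50% less total complex, as NanoLuc usually has signal to spare. Separately, cut the peptide by a quarter at constant mRNA, because free peptide often causes much of the leak. Keep cells around 70 to 80% confluent, and if you transfect without serum, test adding 2 to 5% after the complexes form, though it can nearly abolish expression.

Also try storing mixed complexes at 4 °C for a month. WRAP5 particles can become gentler and still express, possibly because free peptide declines. Yours may differ, so test beside a fresh mix.

Measure LDH in both the removed and replacement medium, with matching controls, so the change doesn't just hide the damage. Pick the gentlest condition with enough signal. If none beats your current one, 15% is reasonable to live with.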